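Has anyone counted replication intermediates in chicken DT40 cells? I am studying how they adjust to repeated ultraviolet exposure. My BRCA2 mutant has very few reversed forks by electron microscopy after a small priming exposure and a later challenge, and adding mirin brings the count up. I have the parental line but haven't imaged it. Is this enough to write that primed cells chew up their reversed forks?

So far, you can write that reversal frequency is mirin-sensitive. Priming may increase PRIMPOL repriming, which competes with reversal and leaves gaps behind forks. Mirin suppresses detectable gaps too, and may send those forks toward reversal. Your count could therefore rise even if little was being chewed up.

Two experiments matter most. Run DNA fibers on the mutant under the same exposures, looking for mirin-sensitive loss of previously labeled DNA. Check that the challenge alone works as a positive control. Then image the parental line without mirin, comparing challenge alone with priming plus challenge. Its reversed forks are protected, so a fall points to reduced formation. Score internal daughter-arm gaps throughout, ignoring those at the junction.

If mirin restores both shortened tracts and reversal in the primed mutant, your sentence stands. Intact tracts, extra gaps and lower parental reversal instead favor rare formation, although fibers miss short resection.

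Redirection remains a hypothesis based on few cell lines, so check whether mirin lowers gap frequency in your existing DT40 images.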